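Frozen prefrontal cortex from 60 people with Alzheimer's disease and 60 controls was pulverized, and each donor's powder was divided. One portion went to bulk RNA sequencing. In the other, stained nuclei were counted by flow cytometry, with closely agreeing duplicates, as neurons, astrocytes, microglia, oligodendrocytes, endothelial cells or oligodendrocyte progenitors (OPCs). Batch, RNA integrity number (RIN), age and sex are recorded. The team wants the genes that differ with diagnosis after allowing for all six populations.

Start with how the RNA arises. For a given gene, bulk expression is roughly proportional to the sum of p(k) × e(k), where p(k) is the fraction of cells belonging to type k and e(k) is expression per cell of that type. Disease can alter either factor, so comparing donors at similar composition requires a trustworthy value for each p(k).

Trouble arises when those values are inferred from marker genes that share little signal. BRETIGEA's OPC markers correlate at only about 0.1 in aged cortex, and different subsets give different estimates, which is why that score is normally left out. Here the fractions were counted reproducibly from the same powder. No expression markers stand between the cells and the covariates, so OPCs stay in and ordinary adjustment applies.

1. Average the duplicate counts and divide each type's count by the total for the six types.

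2. Because the fractions sum to one, any five determine the sixth. Omit one as the reference, such as neurons. All six populations are still accounted for.

3. Filter out barely expressed genes and normalize for library size. Do not remove covariate effects in advance.

4. Fit each gene using `~ diagnosis + batch + RIN + age + sex + astrocyte + microglia + oligodendrocyte + endothelial + OPC`.

5. Test the diagnosis coefficient and control the false discovery rate across genes.

6. Compare with a fit that lacks the fractions. It follows from the sum above that fewer neurons will lower neuronal transcripts even if each neuron is unchanged, so expect some apparent decreases to shrink after adjustment.

The resulting coefficient describes a disease difference at comparable measured composition. It does not say which population changed its expression. That would take further modeling, such as diagnosis-by-fraction interactions on linear-scale expression, followed by independent replication.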